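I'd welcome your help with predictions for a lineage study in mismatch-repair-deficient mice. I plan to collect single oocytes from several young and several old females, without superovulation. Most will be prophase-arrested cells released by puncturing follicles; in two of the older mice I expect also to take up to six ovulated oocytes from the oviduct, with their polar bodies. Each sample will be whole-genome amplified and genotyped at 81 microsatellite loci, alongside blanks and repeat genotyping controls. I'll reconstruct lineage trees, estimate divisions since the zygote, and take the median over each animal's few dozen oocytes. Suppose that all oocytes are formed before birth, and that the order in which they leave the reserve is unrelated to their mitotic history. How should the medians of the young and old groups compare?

Your estimates count mutations accumulated during DNA replication between the zygote and the oocyte. If every oocyte forms before birth, that count is fixed by the time it enters meiosis, and waiting in prophase adds no divisions. If departure from the reserve is also unrelated to mitotic history, the cells remaining in an old female are a random subset of those she had when young. The reserve shrinks, but its distribution of division counts stays the same.

The ovulated oocytes deserve a moment's thought, because they are at a later meiotic stage and occur only in your older group. To bias the comparison, they would need both to give different estimates and to be numerous enough to move the medians. No DNA replication occurs between prophase arrest and ovulation, and an oocyte collected with its first polar body contains the chromosomes that were present in the arrested cell. Under your assumption, being ovulated does not select for a particular history either. Even if collection or polar body degradation skewed all six in one direction, adding them to a few dozen cells would move the median by only three ranks within the follicular values. That would be a small shift near the centre of the distribution, in just two mice. You can reasonably pool them.

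Individual oocytes will still vary, because their ancestors divided different numbers of times and 81 loci give a noisy estimate for each cell. Taking medians will reduce that scatter, and the comparison should use each mouse as one replicate.

You should therefore predict that the young and old groups will have about the same median number of divisions, with ordinary variation between animals and no systematic rise or fall with age.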